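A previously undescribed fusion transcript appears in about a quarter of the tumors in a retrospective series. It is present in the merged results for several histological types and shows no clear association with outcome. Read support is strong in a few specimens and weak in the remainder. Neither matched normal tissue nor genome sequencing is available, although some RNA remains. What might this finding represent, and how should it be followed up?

The likeliest explanation is a normal read-through transcript or a mapping or calling artifact. A real driver at this frequency across several tumor types would probably have been described already, although the lack of an outcome association says little either way.

The main possibilities can often be separated with existing data:

- Read-through is likely if the genes are neighbors on the same strand, joined at exon boundaries in their normal order. Look for the junction in GTEx or other normal tissue data.
- Misalignment is likely if the partners have paralogs, pseudogenes or repeats at the junction. Realign the reads with BLAT, including against the T2T reference.
- If the results pool several callers, one noisy caller could account for the weak cases, making a fusion that is real in a few tumors look like a common artifact.
- Contamination or index hopping could have spread a real fusion from the few strong specimens. Check whether weak cases share their exact junction and their preparation batch or lane.
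- Template switching during library preparation is suggested by junctions within exons at short stretches of homology.
- An inherited structural variant could appear across histologies, so check gnomAD-SV and DGV.

Start by returning to the per-sample calls, because merging by gene pair can conceal different breakpoints and which callers reported them. If several were used, recount the frequency for each caller and for specimens where they agree (say two of three). If it is common in only one caller, discount that vote and judge each case on the others' support. Callers can share errors, so also count unique supporting fragments, inspect the strongest cases in IGV, and search all the raw reads for the junction, including the supposed negatives.

If it survives, use the remaining RNA for RT-PCR and Sanger sequencing in about three strong, three weak and three negative specimens. Include commercial normal tissue RNA and controls without reverse transcriptase or template. Use original RNA, keep the amplicon around 100 bp if it is degraded, and handle strong positives separately.

Detection in normal tissue would argue against a tumor-specific event, while failure in strong cases with amplifiable RNA would favor an artifact. If only the strong cases confirm, recalculate the frequency and pursue those with FISH or targeted DNA sequencing on any surviving blocks, then an independent cohort. Until then, report it as a candidate chimeric transcript, since RT-PCR cannot establish a genomic rearrangement.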